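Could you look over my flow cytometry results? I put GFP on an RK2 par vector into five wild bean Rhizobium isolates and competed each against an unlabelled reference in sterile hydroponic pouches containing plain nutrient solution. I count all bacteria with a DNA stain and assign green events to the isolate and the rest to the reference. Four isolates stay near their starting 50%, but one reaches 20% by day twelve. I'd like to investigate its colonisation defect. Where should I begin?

First establish whose cells are in the dark gate. Some wild rhizobia readily shed par-stabilised plasmids, and your gating awards those cells to the reference. With a retained fraction r, an equal competitor scores r/(2−r), so half retention mimics a threefold defect.

1. Grow each isolate alone without selection, for about 20 generations in broth and twelve days in pouches. Plate nonselectively and patch at least 100 colonies onto the vector's antibiotic. Use the pouch value as r, and confirm that carriers fall inside your green gate.
2. If there is loss, plate the mixed samples without antibiotic and identify nonfluorescent colonies by strain-specific PCR.
3. If you cannot type them, approximate the isolate's count as green events divided by r, and only then subtract from the total.
4. Calculate [p/(1−p)]/[p₀/(1−p₀)] from the corrected final and initial shares.
5. If loss is heavy, repeat with chromosomal GFP validated against the parent.

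Loss may explain only part of the drop. If retention is essentially complete, leave the counts alone and pursue the defect.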